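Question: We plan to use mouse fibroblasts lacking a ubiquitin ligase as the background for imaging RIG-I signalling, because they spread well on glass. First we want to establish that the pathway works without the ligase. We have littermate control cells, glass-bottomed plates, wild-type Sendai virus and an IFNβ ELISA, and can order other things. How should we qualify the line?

Best answer: With what's on your shelf, you would be certifying a branched pathway from one input and one output. A component can be unnecessary for that pairing and still matter for others, perhaps especially when the input itself interferes with signalling.

Your input would be wild-type Sendai, which induces normal interferon in fibroblasts lacking TRAF6, although TRAF6 contributes to RIG-I signalling. The viral antagonists C and V may be responsible, but the mechanism is unsettled. If your ligase behaves similarly, you would pass a defective line and build all your imaging on it.

Strong, equal interferon with this virus isn't enough to call the ligase dispensable. Run established C- or V-deficient strains beside wild type, at the same dose and time. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Measure IL-6 as well as IFNα and IFNβ, and confirm any NF-κB defect with IκBα transcripts. Check IRF3 dimers, but also follow IRF7 through the non-α4 IFNα transcripts, starting early. Accept the line if it matches controls across stimuli and branches.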